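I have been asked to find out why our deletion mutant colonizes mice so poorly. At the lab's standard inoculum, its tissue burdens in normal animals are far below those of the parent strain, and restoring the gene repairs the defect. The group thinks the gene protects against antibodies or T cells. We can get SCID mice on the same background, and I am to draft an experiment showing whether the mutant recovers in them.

My first thought is to reuse the standard inoculum, but what would equal burdens tell me? In a permissive host, even a poor colonizer may establish itself and catch up. I could end up crediting immune evasion to a gene that helps with attachment. The likely reason is a ceiling on burden, although that explanation is untested and the evidence for the dose effect is limited. I need to check it in our system.

First, I will pilot both strains in SCID mice at the standard dose and at least one tenfold lower dose. This matters most, because a single dilution could reverse my conclusion.

Next, I will pick a dose where the parent infects reliably, sits well above the detection limit, and separates from the mutant. If none separates them, I will state the range tested.

I will then confirm the result in fresh animals, about ten per group, including the complemented strain. Every dose goes in the report.

To measure immunity's contribution, I need both hosts at the same doses. Each gap is mean log10 parent burden minus mean log10 mutant burden, and I will test the strain-by-host interaction at each dose. An undetectable mutant gives me only a lower bound on the gap.

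Finally, I will sample the inoculation site in normal mice around day three, before adaptive responses develop. I will also measure antibodies later, since failure to seroconvert would suggest that infection never took hold.

If the defect persists in SCID mice, the gene does something independent of adaptive immunity, though it could help with evasion too. I will favor the group's idea if the strains stay equivalent near the parent's infectious threshold and the defect in normal mice appears as adaptive responses develop.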